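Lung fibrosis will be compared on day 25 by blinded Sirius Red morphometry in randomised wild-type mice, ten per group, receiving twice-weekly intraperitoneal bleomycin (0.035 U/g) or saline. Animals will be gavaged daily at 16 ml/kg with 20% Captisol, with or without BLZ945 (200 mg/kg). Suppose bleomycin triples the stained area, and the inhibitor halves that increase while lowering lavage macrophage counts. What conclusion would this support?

I first ask whether Sirius Red area means here what it does in solid organs such as liver. It relies on a stable reference area and little background collagen, whereas lung collapses and has collagen around its airways and vessels. Uneven inflation could therefore distort the percentage, but it would have to differ systematically between groups enough to remove a third of the bleomycin signal. With consistent inflation and sampling that includes the subpleural regions affected by systemic bleomycin, I think that unlikely.

I also wonder about the vehicle, since cyclodextrins can bind lipids and the gavage volume is large. However, Captisol is poorly absorbed orally, and the comparison mice receive the same amount, so it cannot readily explain the difference.

I would conclude that BLZ945 reduces bleomycin-induced lung collagen accumulation at day 25, from about three times to twice the saline level. Together with the lower lavage counts, this supports a contribution from CSF1R-dependent macrophages. Because the drug acts systemically, it does not identify which macrophage population is responsible, and dosing during the injury shows attenuation of developing fibrosis without establishing reversal of existing scar.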